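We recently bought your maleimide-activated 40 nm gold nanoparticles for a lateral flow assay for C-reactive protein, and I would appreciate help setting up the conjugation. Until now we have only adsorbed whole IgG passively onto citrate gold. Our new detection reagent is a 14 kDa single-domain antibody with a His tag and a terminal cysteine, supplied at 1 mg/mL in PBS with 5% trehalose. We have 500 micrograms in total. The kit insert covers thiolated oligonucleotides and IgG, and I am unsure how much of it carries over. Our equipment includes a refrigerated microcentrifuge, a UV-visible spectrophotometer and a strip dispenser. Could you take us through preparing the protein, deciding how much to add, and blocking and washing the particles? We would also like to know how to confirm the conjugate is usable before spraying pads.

Follow the kit's IgG buffers and volumes, but skip any thiolation, since your cysteine provides the thiol. Reduce 50 µg with 1 mM TCEP for 5 minutes at room temperature, then promptly spin-desalt into PBS with 1 mM EDTA, pH 7.0. Longer reduction can open the internal disulfide and let the protein attach in the wrong orientation, so extend it only if coupling is poor. Trehalose is harmless.

Immediately add 2, 5 and 10 µg per mL of OD 1 equivalent, freshly reconstituted gold. After an hour, add the kit quencher, then block with 1% BSA for 30 minutes. Wash twice at about 2,500 g for 30 minutes, resuspending in dilute Tris with BSA and 0.05% Tween 20.

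Expect a peak shift of a few nanometres without a shoulder above 600 nm. Run dipsticks with and without CRP, choosing the lowest loading giving strong lines and clean blanks. Your control line will probably need anti-VHH instead of anti-IgG.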